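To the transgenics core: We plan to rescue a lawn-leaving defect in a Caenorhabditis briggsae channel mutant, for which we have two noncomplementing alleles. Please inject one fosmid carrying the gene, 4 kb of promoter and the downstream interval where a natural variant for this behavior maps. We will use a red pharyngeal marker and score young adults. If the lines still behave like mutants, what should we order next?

From the core: Your clone's boundaries rely on a comparison between strains. Such a comparison reveals where they differ, but passes over anything essential that they share. A variant outside the gene hints at regulation from a distance, and other necessary DNA could lie beyond either end of your fosmid. Negative lines might then persuade you to abandon the right gene.

A mapped interval does not tell you how much DNA rescue takes. In C. elegans it can take a span of around 70 kb, probably to supply remote enhancers or prevent silencing. That rests on one locus, so for C. briggsae it is a suspicion to test.

Order overlapping fosmids reaching roughly 25–40 kb on each side, upstream included, preferably in the first session. They can recombine within the array. We would inject them at about 10 ng/µL each, alongside each fosmid alone and the marker alone. Score at least three independent lines per mixture, three times each. If span is the obstacle, the combination should rescue where single clones fail, and we can then trim each end for you.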